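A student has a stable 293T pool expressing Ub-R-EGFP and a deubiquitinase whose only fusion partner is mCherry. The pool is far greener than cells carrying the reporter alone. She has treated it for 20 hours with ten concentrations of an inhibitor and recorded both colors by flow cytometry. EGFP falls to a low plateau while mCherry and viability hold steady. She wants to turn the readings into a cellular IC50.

At steady state, fluorescence is proportional to s/k, where s is the reporter's synthesis rate and k is its degradation rate constant. Deubiquitination lowers k, and an inhibitor raises it again.

This reasoning can fail when a high-affinity nanobody holds the enzyme on the reporter, because the bound fusion can keep k low without catalysis. Her enzyme is fused only to mCherry and rescues the reporter unaided, so the ordinary analysis applies.

Divide mean EGFP at each concentration c by the untreated mean. If synthesis is unchanged, s cancels, leaving y = k(0)/k(c). As inhibitor occupies the enzyme, y falls from an upper plateau T toward a lower plateau B. Describe that saturating transition with

y = B + (T − B)/[1 + (c/IC50)^h],

where h sets the steepness. Fit all four parameters and estimate uncertainty from independent repeats. At c = IC50, the signal lies halfway between the plateaus. Steady mCherry and viability argue against general toxicity, so she can report that concentration as the 20-hour cellular IC50.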